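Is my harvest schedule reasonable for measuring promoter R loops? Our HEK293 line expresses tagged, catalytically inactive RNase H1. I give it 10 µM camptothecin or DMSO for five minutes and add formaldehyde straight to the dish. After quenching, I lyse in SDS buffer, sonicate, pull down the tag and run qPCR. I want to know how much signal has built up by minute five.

A rushed harvest understates R loop gains when unfixed, camptothecin-treated cells go straight into SDS. Trapped topoisomerase I is denatured, leaving nicks that probably let hybrids unwind during extraction. Those preparations need about 15 drug-free minutes for resealing first.

Your cells, however, are crosslinked before they meet detergent, so RNase H1 occupancy is already recorded. Keep your schedule, since a recovery would only move the measurement away from minute five. Fix both groups identically, calculate percent input at each promoter, and compare camptothecin with DMSO across biological replicates.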